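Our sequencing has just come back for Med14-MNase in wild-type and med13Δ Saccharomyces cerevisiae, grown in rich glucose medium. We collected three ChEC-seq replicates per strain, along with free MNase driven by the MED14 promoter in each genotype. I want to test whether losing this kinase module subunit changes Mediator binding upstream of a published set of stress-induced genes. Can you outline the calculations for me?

The choice of denominator matters most. Deleting MED13 could affect the promoter driving your free MNase, as well as the chromatin it cuts. If only the control's scaled signal rises k-fold, a fusion-to-control score drops by log2(k) with no change in Mediator.

Run westerns for the fusion and the free enzyme, and superimpose the scaled control tracks. Should either reveal a genotype effect, normalize internally to transcription end sites, which are open, should lack Mediator, and were digested in the same tube.

Define U as the strand-aware sum over 500 bp upstream of each start site, and T as the sum from 250 bp before to 250 bp after that gene's end site. Use counts per million, average consistent replicates, and drop genes whose T is too low for stable ratios. Compute E = log2(U/T), then D = E(med13Δ) − E(wild type). Compare E for the stress set by Wilcoxon rank-sum test.

Display free-MNase E beside these results without subtracting it. A comparable shift there undermines a binding interpretation. This normalization has not been benchmarked against alternatives, so check your main conclusion by ChIP.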